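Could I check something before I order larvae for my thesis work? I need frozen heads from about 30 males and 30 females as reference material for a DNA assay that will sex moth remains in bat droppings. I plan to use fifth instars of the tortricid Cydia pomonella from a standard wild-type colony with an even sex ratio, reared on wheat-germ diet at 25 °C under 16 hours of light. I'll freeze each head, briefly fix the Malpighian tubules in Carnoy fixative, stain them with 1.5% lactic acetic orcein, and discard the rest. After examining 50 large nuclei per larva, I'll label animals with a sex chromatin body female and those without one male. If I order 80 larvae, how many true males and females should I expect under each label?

I'm relying on the sex chromatin body to mark the W chromosome, so I first need that relationship to hold in this species. Some moths lack a W or have one that forms no clear body, which would put females under the male label. Codling moth, however, has WZ females and ZZ males, and its W forms a conspicuous body in polyploid Malpighian tubule nuclei that males lack.

Could a female still look negative? W rearrangements can fragment or disperse the body, but I have no reason to expect them in a standard wild-type colony. Small nuclei can be hard to score, but fifth instars provide large ones, and Carnoy fixation with orcein shows the body well. It may be obscured in an occasional nucleus, but hardly in all 50 of a readable preparation.

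Could a male look positive? A speck of stain or a chromatin clump might mimic one body, but wouldn't recur across the nuclei as a true one does. The diet, temperature and photoperiod won't alter chromosomal sex, so I see no reason for systematic mislabelling in either direction.

That leaves sampling. The expected number of each sex is 80 × 0.5 = 40, with a standard deviation of √(80 × 0.5 × 0.5) ≈ 4.5. Getting fewer than 30 of a given sex lies (40 − 29.5)/4.5 ≈ 2.3 standard deviations out, corresponding to about a 2% chance that either sex falls short, assuming all larvae are scored.

I would order the 80 and proceed as planned. I expect about 40 true females and essentially no males under the female label, and about 40 true males and essentially no females under the male label. I'm highly confident in the labels, though the exact split will vary.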